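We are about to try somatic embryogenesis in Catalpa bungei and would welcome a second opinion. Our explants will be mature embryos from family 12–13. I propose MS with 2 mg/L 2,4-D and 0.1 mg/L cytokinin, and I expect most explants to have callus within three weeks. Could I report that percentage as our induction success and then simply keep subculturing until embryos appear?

A three-week percentage would count as successes cultures that are going to die. Your proposed medium draws only brown callus from these embryos, and further subculture will not rescue it.

Begin instead with MS containing 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), at 25°C. I would choose 16 hours of light daily, though that is a judgment based on greening normally needing light. Separate the cotyledons, hypocotyl and plumule as they emerge, keeping them on the same medium. On day 20, report green, yellow and brown callus individually. You can expect green callus from a bit more than half.

Shift the compact green material onto DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under lights. Close to half should become yellow-green. Bring that tissue back to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and give it up to six weeks. Only about one piece in seven will turn embryogenic, so start with several hundred explants.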